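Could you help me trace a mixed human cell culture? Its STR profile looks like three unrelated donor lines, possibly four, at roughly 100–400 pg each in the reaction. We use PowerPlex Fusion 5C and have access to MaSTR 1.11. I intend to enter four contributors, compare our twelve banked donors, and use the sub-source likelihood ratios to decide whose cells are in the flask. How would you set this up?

In a three-person mixture modelled as four, people who are absent get Simple ("sub-source") likelihood ratios from around ten thousand up to tens of billions. Your plan could therefore implicate lines that were never in the flask. The Overall ("sub-sub-source") ratio leaves absent people near or under 1, so build the analysis around that.

First, run the profile with three contributors and again with four, and tabulate Overall for all twelve donors. Real donors remain strongly supported when the count is one too high, mostly moving about a hundredfold or less.

Keep both runs. If there are really four lines, a three-person model with nobody known will falsely exclude most minor or equal donors on Overall. I can't promise that comparing counts improves the answer for an unknown mixture, so rehearse on a blend of DNA from three known lines, treating the other nine as non-contributors.

Then name the donors strongly supported by Overall in both runs, and list any whose conclusion changes as unresolved, giving both values.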